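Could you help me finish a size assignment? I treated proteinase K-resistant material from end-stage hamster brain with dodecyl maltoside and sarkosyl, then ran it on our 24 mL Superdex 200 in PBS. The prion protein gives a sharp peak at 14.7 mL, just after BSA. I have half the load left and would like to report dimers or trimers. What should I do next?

Most people would add light scattering, but micelles can swamp that signal. They also seem to release column-bound prions, carrying large particles out near BSA. Instead, run your remaining load and peak on iodixanol velocity gradients with monomer and size standards, including a detergent-containing gradient. Trimers will stay near the top. If yours sink well down, report the sedimentation bound. For end-stage brain I expect hundreds of kilodaltons to megadaltons, though small oligomers can dominate early infection or in vitro amplification products. Experience varies between labs, so let your own gradients decide.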